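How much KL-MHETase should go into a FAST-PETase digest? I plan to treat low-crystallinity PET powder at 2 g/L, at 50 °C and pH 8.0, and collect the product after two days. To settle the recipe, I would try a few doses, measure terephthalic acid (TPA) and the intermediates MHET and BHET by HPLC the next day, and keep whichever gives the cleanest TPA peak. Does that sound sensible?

The cleanest chromatogram would point you to a slower digest. Free KL-MHETase raises purity but lowers 24-hour conversion, and an intermediate dose only wins near 48 hours. Plan on one KL-MHETase per three FAST-PETase molecules.

Labs differ on this, so check molar ratios of 0, 1:3 and 1:1 in triplicate at constant FAST-PETase, sampling on both days. Conversion is the total moles of TPA, MHET and BHET times 192.2 g/mol, divided by starting grams of PET. Keep the 48-hour winner, and if both mixtures still lose, first try less KL-MHETase.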